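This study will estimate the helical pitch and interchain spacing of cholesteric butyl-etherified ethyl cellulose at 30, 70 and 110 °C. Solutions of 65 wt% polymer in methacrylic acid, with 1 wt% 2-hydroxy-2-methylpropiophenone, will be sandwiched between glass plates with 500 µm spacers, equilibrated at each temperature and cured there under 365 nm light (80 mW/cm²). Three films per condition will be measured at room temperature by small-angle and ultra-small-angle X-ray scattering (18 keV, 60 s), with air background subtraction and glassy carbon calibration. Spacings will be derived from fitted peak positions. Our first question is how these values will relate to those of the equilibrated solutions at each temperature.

I picture a cellulose chain settled among its neighbours, with a twist set by the temperature. When the lamp comes on, the surrounding monomer polymerises over roughly seconds to minutes. Could the chain retwist or separate from the new polymer? At 65 wt% it is already crowded, and its mobility collapses as poly(methacrylic acid) forms. Local adjustment is possible, but wholesale rearrangement is unlikely. That matrix is glassy even at 110 °C, so the chain cannot recover its room-temperature twist during cooling or storage.

It does get squeezed. Methacrylic acid shrinks by roughly a fifth on polymerising, but makes up only 35% of the mixture. I estimate about 7% volume loss, giving 2–3% in length if uniform, or about 7% if all through the thickness. Cooling adds perhaps 1%. This largely shared offset would obscure only small differences between temperatures.

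The chain also feels the reaction heat, but that reaches the glass in about a second, and any warming coincides with the loss of mobility. I doubt it could erase 40 °C intervals.

I therefore expect the films to preserve the structure at each curing temperature approximately, with the same trend and spacings a few percent smaller. Very small interchain differences deserve the most caution. The cholesteric repeat is half the pitch, so its first-order peak gives P = 4π/q, while interchain spacing is 2π/q from its own peak. Comparing reflection spectra before and after curing, allowing for the index increase, would quantify the pitch offset.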